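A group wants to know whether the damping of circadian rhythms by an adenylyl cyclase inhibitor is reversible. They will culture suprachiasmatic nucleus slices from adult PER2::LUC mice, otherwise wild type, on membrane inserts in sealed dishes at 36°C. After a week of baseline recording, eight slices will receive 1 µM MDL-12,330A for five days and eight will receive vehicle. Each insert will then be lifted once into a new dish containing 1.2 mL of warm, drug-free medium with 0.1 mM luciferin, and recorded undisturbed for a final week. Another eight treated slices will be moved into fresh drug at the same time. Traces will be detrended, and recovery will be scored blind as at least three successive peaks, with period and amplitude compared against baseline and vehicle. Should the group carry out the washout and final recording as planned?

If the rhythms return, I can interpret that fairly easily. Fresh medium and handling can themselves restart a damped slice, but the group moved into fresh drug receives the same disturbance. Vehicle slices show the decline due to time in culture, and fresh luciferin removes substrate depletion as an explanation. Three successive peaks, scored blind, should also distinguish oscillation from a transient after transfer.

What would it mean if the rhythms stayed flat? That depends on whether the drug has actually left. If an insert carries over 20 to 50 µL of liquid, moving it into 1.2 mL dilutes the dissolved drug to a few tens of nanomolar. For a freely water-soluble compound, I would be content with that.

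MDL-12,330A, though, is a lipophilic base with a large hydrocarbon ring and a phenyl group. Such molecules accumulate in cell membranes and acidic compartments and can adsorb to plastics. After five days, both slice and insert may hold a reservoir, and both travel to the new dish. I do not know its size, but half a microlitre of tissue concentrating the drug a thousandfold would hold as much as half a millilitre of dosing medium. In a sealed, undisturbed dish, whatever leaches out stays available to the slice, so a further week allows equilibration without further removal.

Equilibration would still lower the exposure, though. Even that hypothetical reservoir, shared with 1.2 mL of clean medium, would leave about 0.3 µM, and I have no evidence that retention is so high. Would a remnant keep these particular slices flat? Apart from the reporter they are wild type, so their cells have intact clocks that can carry on oscillating as inhibition eases. Arithmetic cannot tell me how quickly they will rebound, but there is experimental evidence, though limited, that rhythms return promptly after days in 1 µM MDL-12,330A and a single change to drug-free medium. Any retained drug is therefore unlikely to hide recovery here, and the first few cycles after transfer will show whether that holds.

Seven days leaves room for three successive peaks even after a slow start, and the vehicle and fresh-drug groups will show whether those peaks are due to withdrawal. Additional exchanges would disturb the tissue for little expected benefit. I would have the group carry out the single transfer and the final week of recording as planned.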